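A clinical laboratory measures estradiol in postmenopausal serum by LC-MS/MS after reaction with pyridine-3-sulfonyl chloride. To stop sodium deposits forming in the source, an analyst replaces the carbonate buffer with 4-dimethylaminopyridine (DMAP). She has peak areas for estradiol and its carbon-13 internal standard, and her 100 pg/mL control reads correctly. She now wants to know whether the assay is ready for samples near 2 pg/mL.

The size of a derivative's peak depends on how much estradiol reacted, and that depends on the base.

**1. Does the accurate control show that sensitivity is intact?**

No. Analyte and standard lose yield together, preserving their ratio. Expect DMAP to give under half of carbonate's product with this reagent, which more than doubles the quantification limit at constant noise. With dansyl chloride, expect to lose about a third.

**2. What should she use instead?**

She should add quinuclidine free base in acetonitrile, enough to neutralize the released HCl, plus another equivalent for a hydrochloride reagent. She can start at 60 °C for 15 minutes and adjust base and time until the signal plateaus. DMAP does suit the activated aryl fluoride MPDNP-F, so the choice depends on the reagent.

**3. How can she confirm the choice?**

The evidence is narrow, so she should derivatize equal amounts with quinuclidine and carbonate and desalt both identically. Using absolute areas, 100 × (quinuclidine area)/(carbonate area) should approach 100%. She should then establish the quantification limit in serum.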